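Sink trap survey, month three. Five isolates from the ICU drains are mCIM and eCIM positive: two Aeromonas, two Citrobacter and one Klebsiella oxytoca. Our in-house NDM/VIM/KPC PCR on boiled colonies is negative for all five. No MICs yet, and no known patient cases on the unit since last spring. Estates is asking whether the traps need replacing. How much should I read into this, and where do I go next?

Treat the Citrobacter and K. oxytoca as unconfirmed metallo-β-lactamase producers. IMP is well known in hospital drains and your PCR doesn't cover it. However, K. oxytoca and some Citrobacter have chromosomal class A enzymes that may degrade meropenem at the mCIM's heavy inoculum. The eCIM can then mislead too, possibly because EDTA suppresses the cells. The Aeromonas are much less concerning, as many carry the chromosomal metalloenzyme CphA. A drain reservoir is possible, but this doesn't show transmission.

Check purity and identity on those three, get meropenem and ertapenem MICs, and run a lateral flow test or PCR that includes IMP, such as CARBA 5 or Xpert Carba-R. Your PCR could be falsely negative, so repeat it on neat and 1:10 lysate with a 16S control and known positives. If they're still unexplained, repeat the mCIM/eCIM, adding imipenem and imipenem-relebactam mCIMs with KPC and NDM controls. Zone recovery with relebactam supports a serine enzyme. Send unresolved isolates to your reference lab for sequencing, which will catch missed IMP variants and rarer enzymes such as GIM. Freeze all five now.

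Tell infection prevention without waiting for the gene. True producers can have low MICs and negative PCR, so keep precautions until inhibitor tests or sequencing settle it. Ask them to review the unit's carbapenem-resistant isolates, including last spring's, and consider rectal screening of current patients. Check whether patient screening relies on the same PCR, because it would miss IMP too.

I'd tell Estates to hold off on wholesale replacement pending confirmation, since new traps often recolonise from biofilm further down. Meanwhile, keep patient supplies at least a metre from sinks, stop feeds and body fluids going down handwash basins, and fix slow drainage or taps running straight onto the outlet. If an acquired carbapenemase is confirmed, and especially if a patient isolate matches, replace the affected traps, strainers and tailpieces, add regular drain disinfection, and resample monthly.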